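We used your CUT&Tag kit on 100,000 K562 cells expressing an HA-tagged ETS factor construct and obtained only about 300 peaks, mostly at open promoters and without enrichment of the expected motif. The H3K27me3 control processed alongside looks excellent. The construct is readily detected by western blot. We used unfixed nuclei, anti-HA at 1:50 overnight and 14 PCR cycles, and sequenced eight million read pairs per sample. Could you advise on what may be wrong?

Most likely, the factor is dissociating from the unfixed nuclei. CUT&Tag typically uses 300 mM NaCl during transposase binding and tagmentation, which can strip transcription factors and leave only background at open promoters. Histones stay bound, so your H3K27me3 result validates the reagents without testing retention.

We suggest addressing these causes in order:

1. To retain the factor, fix nuclei with 0.1% formaldehyde for two minutes at room temperature, then quench with glycine. Avoid standard ChIP fixation, which reduces yield, and keep the salt unchanged, since lowering it increases open-chromatin background.
2. The antibody may recognise HA poorly in nuclei despite a good western. Try one validated for CUT&Tag or CUT&RUN, and confirm that the secondary matches its host species, especially if your anti-HA is mouse or rat and your control is rabbit.
3. The construct may be nuclear in only a minority of cells. Check by anti-HA immunofluorescence, and sort or select if expression is patchy.

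Next, compare unfixed and lightly fixed samples, including untagged K562 with anti-HA. Peaks shared with untagged cells are background, while recovery of the ETS motif after fixation points to dissociation. Your cell number, cycle number and depth are reasonable, so more sequencing is unlikely to help.

If signal remains poor, try CUT&RUN, which avoids the high-salt steps, followed by crosslinked ChIP-seq if needed.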